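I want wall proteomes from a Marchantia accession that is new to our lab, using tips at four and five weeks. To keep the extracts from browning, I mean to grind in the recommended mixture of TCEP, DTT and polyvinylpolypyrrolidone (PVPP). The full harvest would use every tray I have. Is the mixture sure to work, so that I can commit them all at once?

I have good reason to expect success, but no guarantee for my plants. The mixture gives usable extracts from Marchantia aged two to five weeks. With DTT alone, five-week-old tips at pH 4.6 go dark brown or nearly black, and a 10DG column won't take that out. I can't count on rescuing a bad harvest, so a small run comes first.

My base will be 5 mM sodium acetate at pH 4.6, with 0.4 M sucrose, protease inhibitors and 1% PVPP. I need four versions, all ready before I break any tissue. One gets 20 mM DTT, one gets 30 mM DTT, and one gets 20 mM DTT with 10 mM TCEP, and I'll bring these back to pH 4.6. The fourth gets the same DTT and TCEP, but I'll only measure its pH, since TCEP hydrochloride can acidify so weak a buffer.

I'll split one batch of the five-week tips into two grinds per version, keeping the timing equal. At around 20 µg of protein per gram, each grind needs several grams. Then I'll purify the walls, extract with salt and line up the tubes.

TCEP is the likely reason the recipe helps, though that isn't settled, and the colors will tell me about my own material. If only the two TCEP versions are pale, TCEP itself is helping. If 30 mM DTT is pale too, extra reductant is enough. If only the unadjusted version is pale and its pH is lower, that points to acidity. If everything is dark, the recipe doesn't transfer and I'll hold the harvest.

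After desalting, I'll measure protein and look for sharp SDS-PAGE bands that agree between duplicates. Light brown is fine. I'll commit the remaining trays to the version that passes on color, yield and bands.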